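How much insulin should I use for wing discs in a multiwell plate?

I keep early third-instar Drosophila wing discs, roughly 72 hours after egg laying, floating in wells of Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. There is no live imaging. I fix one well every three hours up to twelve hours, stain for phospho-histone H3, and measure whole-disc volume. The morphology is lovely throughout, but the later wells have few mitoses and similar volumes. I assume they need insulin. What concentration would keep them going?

Fly cell proliferation can be inhibited by extracellular adenosine, so falling mitotic counts need not mean that a hormone is missing. The larva disposes of adenosine using secreted deaminases. Your recipe was worked out mostly for older discs, and younger ones may struggle in it whether or not you film them. Good morphology does not rule this out.

Try adenosine deaminase at about 8.3 ng/ml before insulin. Dilute it freshly to 10 µg/ml and add 16.6 µl per 20 ml of medium. Split siblings between enzyme and vehicle as you dissect, repeat your time course, and concentrate on mitoses and volume gain in the last two wells. If the treated discs keep growing, your plateau depended on the medium. Starting with insulin would alter growth signalling while leaving this possibility untested.

The advice rests on qualitative experience and does not prove that adenosine stopped your discs. Preparations and sera differ, so write down the specific activity and be ready to titrate. If it fails, turn to oxygen supply and insulin. The juvenile hormone analogue methoprene reportedly adds nothing here.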